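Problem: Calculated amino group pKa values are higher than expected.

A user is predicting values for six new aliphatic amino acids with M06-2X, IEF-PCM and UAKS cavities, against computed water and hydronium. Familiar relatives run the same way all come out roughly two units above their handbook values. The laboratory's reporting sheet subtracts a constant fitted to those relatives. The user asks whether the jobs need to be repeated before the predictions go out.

An upward shift matters when raw calculated pKa values are the final answer. In that case, D-PCM with explicit compensation for charge escaping the cavity (`ICOMP=4` with `G03Defaults`) is preferable, apparently because it removes some of the bias.

Here, however, the reporting sheet fits an offset to close analogues, so the shared shift never reaches the reported numbers. Once an offset is fitted, IEF-PCM can do as well as compensated D-PCM or better. Keep the existing jobs.

Calculate each raw value as pKa = ΔG/1.364 − 1.74, where ΔG is for proton transfer to water in kcal/mol, at 298 K and 1 M. Average the calculated-minus-measured differences for the reference amino groups, and subtract that mean from each new prediction. Use the same functional, basis and cavity for references and unknowns.

To estimate the remaining scatter, leave out each reference in turn, refit the constant and predict the omitted value. Report that error with the results. Do not assume that the same constant applies to carboxyls or side chains, which need their own references.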